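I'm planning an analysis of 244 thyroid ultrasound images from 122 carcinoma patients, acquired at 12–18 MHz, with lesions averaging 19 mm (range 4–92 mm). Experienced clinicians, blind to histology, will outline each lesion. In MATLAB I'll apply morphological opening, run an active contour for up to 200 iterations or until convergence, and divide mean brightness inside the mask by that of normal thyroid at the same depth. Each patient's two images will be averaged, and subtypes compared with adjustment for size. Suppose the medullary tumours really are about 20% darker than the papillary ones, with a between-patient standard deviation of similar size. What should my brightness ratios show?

The ratio depends first on which pixels end up inside the mask. An active contour can shrink onto a dark core or leak across a faint margin, but here it starts from an expert outline, and a mean over many pixels is forgiving. For a 19 mm lesion, a uniform outward error of 0.5 mm makes roughly 10% of the mask normal tissue. True ratios of 0.70 and 0.56 would then become about 0.73 and 0.60, reducing a 20% difference to about 17%. Erasing the difference would require roughly a third of the medullary mask to be normal thyroid while the papillary masks stayed accurate. Errors that large are plausible for an occasional 4 mm lesion, but unlikely across the series, and overlays on the original outlines would reveal them.

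The brightness scale also deserves thought. Reference tissue at the same depth removes much of the variation from attenuation and depth gain, although log compression means that machine settings do not cancel exactly. This should mainly add scatter unless settings differed systematically by subtype. The result therefore describes displayed brightness rather than physical backscatter.

Precision depends on the number of medullary patients, which is not given and may be small. With a difference of about one standard deviation, ten medullary and a hundred papillary patients would give a standard error of roughly a third of the effect. That is usually enough for detection, with a 95% interval of roughly 7–33% darker. Five medullary patients would make it marginal.

The ratios should thus recover the real difference, with the medullary mean at about 0.8 times the papillary mean, for example 0.56 against 0.70, perhaps slightly diluted by boundary errors. Individual values will overlap considerably: a randomly chosen medullary tumour will be darker than a randomly chosen papillary one about three times in four. The analysis is suitable for showing a group difference, though the ratio alone will not reliably classify a patient.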